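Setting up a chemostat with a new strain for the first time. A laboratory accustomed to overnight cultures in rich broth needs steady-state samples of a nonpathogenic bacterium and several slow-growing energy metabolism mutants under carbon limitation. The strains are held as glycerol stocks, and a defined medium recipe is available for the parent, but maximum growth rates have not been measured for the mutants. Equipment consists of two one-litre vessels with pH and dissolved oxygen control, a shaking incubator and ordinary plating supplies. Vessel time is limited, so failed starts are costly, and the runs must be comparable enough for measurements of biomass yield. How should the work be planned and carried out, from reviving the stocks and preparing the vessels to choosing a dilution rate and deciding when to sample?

Measure each strain's maximum growth rate in flasks first, then run all strains at one dilution rate, about half the slowest maximum. Yield varies with growth rate, so a shared rate is essential.

- Streak the stocks, verify genotypes and passage colonies twice in defined medium before measuring triplicate growth curves. If a mutant from rich plates won't start in defined broth, try restreaking on defined agar first, so nutrients and format change separately. This may not help your species, so compare broths inoculated equally from both agars. If it works, sequence to exclude suppressors and take every strain through that route.
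- Confirm carbon limitation by checking that halving the substrate halves final biomass. Around 1 to 2 g/L glucose is a usual start.
- Calibrate pumps and working volume with water, calibrate pH before autoclaving and oxygen afterwards, and hold the medium overnight to check sterility.
- Inoculate 500 mL with 5% exponential culture, keep oxygen above 30% saturation for aerobic growth, and start feeding as the batch carbon runs out, signalled by an oxygen spike.
- Wait five volume changes, then sample once three OD readings, a residence time apart, agree within about 5%. At 0.05 per hour, feed runs at 25 mL/h, so allow a week and 5 L per run.

Calculate yield from dry weight and substrate consumed, sampling directly from the vessel and filtering immediately. Measure excreted products too, and plate for contaminants and faster-growing suppressors.

Pilot with the parent, then aim for three independent runs per strain, alternating vessels. If one mutant is impractically slow, give it a separate, lower rate with its own parent control.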